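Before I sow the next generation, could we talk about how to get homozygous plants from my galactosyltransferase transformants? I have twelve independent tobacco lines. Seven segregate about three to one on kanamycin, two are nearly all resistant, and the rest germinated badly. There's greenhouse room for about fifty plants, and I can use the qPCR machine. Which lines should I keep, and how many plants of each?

Keep the best three of the seven 3:1 lines and grow about sixteen resistant plants of each. The nearly all resistant lines probably carry several loci, so store their seed along with that of the poor germinators.

1. Rank the seven by transgene expression and, ideally, galactosylation in pooled resistant seedlings. An RCA-I blot works for a beta-1,4 enzyme. Favour healthy, fertile lines.
2. Run genomic qPCR in triplicate against an endogenous reference gene. A third of the resistant plants should be homozygous, giving twice the signal of their hemizygous siblings or parent, so expect about five per line.
3. Keep three or four candidates per line, bag the flower heads before they open, and collect seed separately from each plant.
4. Plate about 100 seeds per plant on 100 mg/l kanamycin, alongside wild type. Homozygotes give all resistant progeny, while hemizygotes segregate again. This also works if the qPCR is ambiguous.

If you can't rank the lines first, grow seven plants from each of the seven, giving each line a 94% chance of including a homozygote. Genotyping in trays before potting saves space either way. Recheck galactosylation in the homozygotes, since doubling the dose sometimes triggers silencing.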